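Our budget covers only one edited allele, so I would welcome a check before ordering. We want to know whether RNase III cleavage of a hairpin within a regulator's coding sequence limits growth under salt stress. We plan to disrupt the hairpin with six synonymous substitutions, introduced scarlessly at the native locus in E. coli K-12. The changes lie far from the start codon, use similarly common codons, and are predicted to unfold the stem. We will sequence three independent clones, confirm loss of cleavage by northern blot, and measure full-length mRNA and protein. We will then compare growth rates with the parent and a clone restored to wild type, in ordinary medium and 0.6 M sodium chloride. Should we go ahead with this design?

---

Synonymous changes preserve the protein sequence but can alter how the message is handled. Unfolding the stem could expose a site for RNase E or change ribosome movement. Distance from the start codon makes an effect on initiation unlikely, and similarly common codons limit changes in elongation. Any substantial remaining effect on expression should appear in the planned measurements of full-length mRNA and protein, so it would inform the interpretation instead of passing unnoticed.

The transcript also refolds repeatedly as ribosomes pass, and it might adopt another structure that RNase III can cut. A folding prediction cannot exclude this, but the northern blot tests cleavage directly. Six substitutions give a reasonable prospect of destroying the required duplex, and a failure would be recognized before growth was interpreted.

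Cells will meanwhile adapt to the salt. They accumulate potassium and then compatible solutes, and RNase III activity itself can fall under osmotic stress. Feedback might also hold the regulator steady despite a more stable message. Either response could shrink the growth difference, but that would be a real answer to whether cleavage limits growth under these conditions. The protein measurement would show whether the edit changed the regulator's abundance, while ordinary medium would separate a general growth effect from one specific to salt.

Secondary mutations could arise during editing or be selected in culture. Three independent clones are very unlikely to acquire the same chance mutation, and a rare suppressor has little time to dominate a short growth assay. The restored clone provides a further test, since a phenotype caused by the edit should disappear on restoration, whereas one caused by a background mutation should persist. Scarless editing at the native locus also avoids marker and copy number effects.

The design is sound, and the allele can be ordered as planned. It is very likely to give an interpretable result, because the realistic risks are either small or already covered by the measurements and comparison strains.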